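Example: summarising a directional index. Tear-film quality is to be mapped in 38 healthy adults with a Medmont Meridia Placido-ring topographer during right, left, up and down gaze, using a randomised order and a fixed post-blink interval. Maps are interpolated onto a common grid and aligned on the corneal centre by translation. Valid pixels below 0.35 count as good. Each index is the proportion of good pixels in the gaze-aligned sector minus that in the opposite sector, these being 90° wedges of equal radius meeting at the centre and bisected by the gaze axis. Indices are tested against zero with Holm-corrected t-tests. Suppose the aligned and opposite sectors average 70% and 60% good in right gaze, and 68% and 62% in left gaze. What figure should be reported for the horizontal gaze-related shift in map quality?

The two indices are 70 − 60 = 10 percentage points in right gaze and 68 − 62 = 6 in left gaze. Each could contain a fixed difference between the sides of the eye, arising from anatomy or shadowing. Because the aligned and opposite sectors swap when gaze reverses, such a difference adds to one index and subtracts from the other. Half their difference, 2 points, estimates that contribution, while their mean, 8 points, is free of it. The gaze-related component is thus four times the fixed one. Unequal responses in the two directions could also explain the gap, without changing their mean.

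Saturation could compress the indices if sectors were almost entirely good or bad. At 60–70% good, both have at least 30 points of headroom, so this is unimportant. Tear-film deterioration over several seconds could also rival the effect, but opposing sectors are captured together, the post-blink interval is fixed and the order is randomised.

Translation does not undo the change in reflection geometry when the eye rotates, so some of the shift could be optical. That would matter for a claim about tear redistribution, but the quantity requested is map quality, which includes such effects.

The figure to report is 8 percentage points in favour of the gaze-aligned sector, averaged over the two horizontal directions. It should be accompanied by the separate values of 10 and 6 points and a confidence interval calculated from each participant's mean index.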